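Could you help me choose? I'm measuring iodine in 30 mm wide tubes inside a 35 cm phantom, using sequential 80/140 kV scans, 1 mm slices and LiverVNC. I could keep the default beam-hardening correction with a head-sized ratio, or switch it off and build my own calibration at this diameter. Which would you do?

People often fret about partial-volume blur, but your tubes are amply wide.

A ready-made calibration misleads when your samples differ from those behind it. For instance, a culture-adapted avian reovirus overpredicts the sequencing yield of field isolates, possibly because its titer is higher.

In LiverVNC, that happens with calcium, whose ratio changes less with size than the correction assumes. The ratio can rise with size in sequential scans and fall in split-filter scans, so calcium users must measure the trend. At your diameter, the default leaves them about a fifth short sequentially, or saturated either way with a split filter.

That requires a mismatch of materials, and your tubes hold iodine, which the correction was designed for. Take your first option: leave it on, use the head-sized ratio, and scan as planned.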